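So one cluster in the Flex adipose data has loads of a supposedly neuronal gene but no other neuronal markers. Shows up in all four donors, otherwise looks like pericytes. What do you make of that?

They're very likely pericytes, and the question is whether they really express the gene or a probe is reporting something else. Seeing it in all four donors argues against a sample accident, but fits either explanation.

My first bet is real expression. Mural cells use plenty of genes first described in neurons, including ion channels, guidance molecules and neurotrophin receptors. A close second is a probe pair binding a related transcript that is abundant in pericytes, which deserves particular suspicion if your gene has a close paralog. Ambient RNA or doublets with nerve material should bring other markers along, so I wouldn't pursue those.

The quickest check is to look the gene up in mural cells from a dataset made without probes, such as the Emont human adipose atlas or Tabula Sapiens. If it's there too, you have your answer. Then open Cell Ranger's raw_probe_bc_matrix.h5 and split the cluster's counts by probe. Most genes have three pairs, and signal from two or more in the same cluster strongly supports real expression. One pair supplying nearly everything isn't itself evidence of an artifact, because one or two often carry even an abundant, correctly detected gene. In that case, see whether the weak pairs are also enriched in this cluster, however low their counts. If they aren't, or are too sparse to tell, BLAST the dominant pair's target sequence and look for a pericyte transcript matching both halves. A shorter isoform could give the same pattern, so check which exons they cover too.

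While you're there, confirm that the gene sits in the same cells as RGS5, PDGFRB and NOTCH3, and that SOX10 and PLP1 are absent, since Schwann cells travel alongside vessels and are easy to overlook.

If the checks disagree, or the gene has only one probe pair, RNAscope with PDGFRB on adipose sections should settle it. Target a different region of the transcript, and use a far-red channel because adipose autofluoresces. That's only worth doing if you plan to build on the result. Otherwise, label the cluster as pericytes and carry on, leaving the gene out of your marker list if the probe looks suspect.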